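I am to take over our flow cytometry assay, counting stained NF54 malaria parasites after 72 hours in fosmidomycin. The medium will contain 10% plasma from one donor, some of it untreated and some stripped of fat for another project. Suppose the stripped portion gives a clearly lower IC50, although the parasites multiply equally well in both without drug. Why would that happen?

I should expect this, whatever instrument does the counting. The parasite's prenol kinase salvages plasma lipid, partly offsetting the block on isoprenoid synthesis, so delipidation cuts the IC50 about threefold. Geranylgeraniol is the likeliest lipid, though another kinase substrate could be responsible. Untreated parasites don't need salvage, which explains the matching growth. Some protection survives in stripped plasma and in AlbuMAX I, so I can't call either salvage-free. I'll run both portions side by side, report two IC50s, and hold the plasma source, lot and concentration constant for later comparisons.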